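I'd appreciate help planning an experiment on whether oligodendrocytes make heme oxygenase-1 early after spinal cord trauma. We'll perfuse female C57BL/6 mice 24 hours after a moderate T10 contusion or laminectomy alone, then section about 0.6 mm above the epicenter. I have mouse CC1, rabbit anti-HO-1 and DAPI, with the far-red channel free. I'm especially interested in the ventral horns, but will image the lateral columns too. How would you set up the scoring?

Put goat anti-SOX10 in your free channel, and require it alongside CC1 in the ventral horns. Under your conditions, CC1 staining appears in neurons and prevents identification of grey matter oligodendrocytes. Any neuronal HO-1 could then pass for an oligodendrocyte response, even with flawless laminectomy controls. Nobody has established the cause, and SOX10 is a logical remedy still awaiting validation, so build in these steps.

1. Stain companion sections from both groups for CC1 and a non-mouse NeuN antibody. Treat large cells with pale nuclei as neurons even where NeuN is weak.

2. Drop only CC1 from neighbouring sections, preserving secondaries and exposure.

3. If that channel still lights up, describe SOX10-positive cells as lineage cells, since they may include precursors. Rule out autofluorescence, try blocking mouse IgG and repeat.

4. Score the lateral columns separately using CC1, with an injured no-primary control. People already use this white matter approach, although its merits relative to others are unmeasured.

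Attribute ventral horn HO-1 to oligodendrocytes only where identity is confirmed, and label the remainder unresolved and possibly neuronal.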